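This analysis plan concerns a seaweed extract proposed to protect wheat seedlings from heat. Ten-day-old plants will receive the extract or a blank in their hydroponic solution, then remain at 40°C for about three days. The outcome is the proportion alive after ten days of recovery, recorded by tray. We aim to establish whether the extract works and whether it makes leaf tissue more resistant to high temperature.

The primary analysis will compare the extract's benefit at 60% relative humidity with its benefit near saturation. One humidity would be insufficient, because shoots can lose water faster than submerged roots supply it. An extract that merely closed stomata could then appear to make tissue heat resistant.

Each of the four groups will contain about 50 seedlings in each of three independent runs, with solution replenished daily. A pilot will set a duration giving intermediate survival. Within each run and humidity, we will subtract control survival from treated survival, then compare those differences across humidities.

A benefit that diminishes in saturated air will implicate water conservation. A benefit that persists will suggest additional protection.

Leaf relative water content, 100 × (fresh weight − dry weight)/(turgid weight − dry weight), will be followed for at least 36 hours, with turgid weight taken after overnight soaking.

Humid air can improve young rice's survival despite restricting evaporative cooling, but that evidence is limited and may not transfer to wheat. We will therefore test both directions and log leaf and solution temperatures.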